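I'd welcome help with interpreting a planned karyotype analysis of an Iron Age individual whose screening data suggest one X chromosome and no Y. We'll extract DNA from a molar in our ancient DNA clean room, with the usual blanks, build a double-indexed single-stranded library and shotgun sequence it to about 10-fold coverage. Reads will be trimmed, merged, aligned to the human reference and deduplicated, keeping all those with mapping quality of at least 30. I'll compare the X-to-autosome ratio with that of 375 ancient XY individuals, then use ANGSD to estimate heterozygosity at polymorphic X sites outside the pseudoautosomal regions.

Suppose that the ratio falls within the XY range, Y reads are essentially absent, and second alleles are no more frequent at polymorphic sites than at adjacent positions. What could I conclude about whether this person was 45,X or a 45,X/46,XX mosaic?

Those results would support 45,X, with no evidence of a 46,XX cell line in the tooth. The ratio indicates one X per diploid set of autosomes, the missing Y reads exclude an ordinary XY karyotype, and the lack of excess second alleles indicates a single X haplotype.

Modern human contamination is worth a thought, because it can introduce different X alleles and imitate mosaicism. But it would push second alleles at polymorphic sites above the error background measured at adjacent positions, and you would have found no such excess. Female contamination would also raise X dosage, while male contamination would add Y reads. Neither could plausibly erase the signal of a real second X, so contamination does not threaten this result.

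Your two measurements also complement each other. If a fraction f of cells were XX, X dosage would rise by a factor of 1 + f. A mosaic with 20% XX cells would have a ratio of about 0.60 rather than 0.50, and roughly 17% of reads at heterozygous sites would carry the second allele. Pooled across many sites at about fivefold X coverage, that would be obvious, and your detection limit should be roughly a few percent of cells.

You could therefore report the individual as 45,X, consistent with Turner syndrome, with no detectable mosaicism in the sampled molar. As with any single-tissue karyotype, that leaves open a very small XX population or one confined to other tissues.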